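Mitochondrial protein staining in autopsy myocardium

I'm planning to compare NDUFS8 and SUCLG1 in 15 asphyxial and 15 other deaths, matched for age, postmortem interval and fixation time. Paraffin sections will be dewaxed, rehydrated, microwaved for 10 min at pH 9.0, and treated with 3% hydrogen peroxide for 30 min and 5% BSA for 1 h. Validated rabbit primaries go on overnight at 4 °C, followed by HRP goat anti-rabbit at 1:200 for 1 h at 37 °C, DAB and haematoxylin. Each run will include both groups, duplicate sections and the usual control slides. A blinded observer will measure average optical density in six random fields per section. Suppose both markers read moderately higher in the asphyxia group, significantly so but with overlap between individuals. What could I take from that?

Heart is rich in haem proteins, and asphyxial hearts are often congested, so residual peroxidase or secondary antibody binding could add brown signal. To explain your result, though, it would have to survive heating, 30 minutes of peroxide and blocking, and differ between groups. It would also show on your no-primary controls. If those are clean in both groups, I'd dismiss it.

Then consider what the myocyte experiences. In rapid asphyxia, oxygen runs out within minutes, ATP falls and translation slows sharply. These mitochondrial proteins normally turn over across days, so the cell has little opportunity to add appreciably to either pool. After arrest, cells in both groups are anoxic for hours, and your matching reasonably covers that wait and fixation. A difference would therefore more plausibly reflect existing mitochondrial content or epitope preservation than fresh synthesis. It could also reflect lower staining in the comparison hearts. That would matter if many had infarction, heart failure or prolonged terminal illness, so check their histories and measure within intact myocytes.

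You could reasonably conclude that NDUFS8 and SUCLG1 immunoreactivity is moderately higher, on average, in asphyxial deaths than in these matched comparison deaths. That makes them candidate supporting markers, although the overlap means neither can establish the cause of an individual death. I'd describe the finding as higher staining without claiming that asphyxia induced expression. Since both proteins are mitochondrial, a general marker such as VDAC would help if you later want to know whether the difference is particular to them.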